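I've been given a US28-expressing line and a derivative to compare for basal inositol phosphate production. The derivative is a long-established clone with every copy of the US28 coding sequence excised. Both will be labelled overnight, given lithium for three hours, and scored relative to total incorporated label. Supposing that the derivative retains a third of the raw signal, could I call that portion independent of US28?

Unequal labelling is the usual worry, but scoring against incorporated label covers it.

Output that persists after a component is removed does remind me of spare capacity, as in yeast that keep importing peroxisomal cargo with only a fraction of their Pex7 carrier. That explanation requires some component to remain. After a US28 knockdown some does, and it behaves like a large reserve even without ligand, probably by nearly saturating the pathway. Removing over 90% leaves about half the signal, and a blank blot can accompany strong activity.

My derivative, however, has no coding sequence, and any inherited protein was diluted away long ago. So yes, its signal would not come from US28. I'll run the ordinary comparison in independent replicates and report the derivative's reading as receptor-independent background.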